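A marker is only known to be exclusive among the cells that somebody has examined. Two things I've been reading make that concrete.

In fetal mouse gonads undergoing sex reversal, cells with Foxl2 but no Sox9 are scored as ovarian granulosa cells. Yet a separate population, the supporting-like cells, can expand and meet that definition too, so ovarian differentiation looks greater than it is.

In stem cell cultures, sorting on CD31 and CD144 is supposed to yield heart-lining cells. Blood-vessel cells carry both proteins and land in the same tube, where their genes get attributed to heart lining. In each case, the rule admits a population it was never built to reject.

Now for my own job.

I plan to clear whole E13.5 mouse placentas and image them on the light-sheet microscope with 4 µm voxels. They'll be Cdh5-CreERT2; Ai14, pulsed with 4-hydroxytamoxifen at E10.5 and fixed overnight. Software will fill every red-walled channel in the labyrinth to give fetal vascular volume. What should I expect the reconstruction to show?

"Red-walled" is my admission rule, and fetal endothelium is my granulosa or heart-lining cell. The unconsidered population is trophoblast, which walls a second set of channels carrying maternal blood. If it glows, I'll merge two circulations and overestimate fetal volume.

At E12.5, this pulse does label sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably through their own Cdh5 expression. MCT4-positive layer II is dark, while most fetal endothelium and about 70% of blood progenitors are red. Both kinds of channel thus have red borders. I suspect the same a day later, but can't put a size on the error.

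Unlike sorted cells, these layers must be separated optically, and my voxels are too coarse. I'll first examine E13.5 confocal sections stained for MCT1 and MCT4, looking for red on the maternal side of the MCT4 band. For the volume, I'll segment on Endomucin or CD34, after checking that the antibody reaches the centre.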